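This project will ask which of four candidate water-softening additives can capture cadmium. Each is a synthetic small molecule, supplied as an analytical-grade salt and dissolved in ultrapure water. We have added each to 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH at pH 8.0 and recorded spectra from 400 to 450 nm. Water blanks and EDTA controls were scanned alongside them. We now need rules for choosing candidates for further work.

The samples consist of small molecules in water, with no protein at any stage. That determines how we will treat a missing peak. When protein is present, it can bind demetallated TPPS and displace its 414 nm band toward that of the cadmium complex, concealing release unless 0.1% SDS is included. These mixtures lack that cause, so we will analyze the existing detergent-free spectra directly.

We will first verify that the blank peaks at 432 nm and that EDTA moves the peak to 414 nm. If either control fails, the run will be repeated. We will then subtract the blank from each candidate's spectrum. A positive difference at 414 nm paired with a negative difference at 432 nm, both beyond the scatter among blanks, will count as cadmium removal.

An unchanged spectrum will be reported as no detectable competition under these conditions. Weak or slow chelators could give that outcome, as could a dose so small that it captures only the surplus cadmium. Results will be qualitative, and shortlisted additives will go forward to calorimetry.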